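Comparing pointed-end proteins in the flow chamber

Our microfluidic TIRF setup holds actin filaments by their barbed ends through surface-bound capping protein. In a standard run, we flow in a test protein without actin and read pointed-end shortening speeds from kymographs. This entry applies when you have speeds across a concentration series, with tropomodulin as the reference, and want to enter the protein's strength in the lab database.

1. Record growing ends before entering a strength. Supply 2 µM ATP-actin with the test protein. Actin-free runs reveal only subunit loss, and addition may be blocked at doses a hundredfold lower or more, which can reverse a ranking.

2. Begin at low nanomolar and increase until you pass the midpoint. Concentrations borrowed from shortening runs may stall every filament.

3. Treat tropomodulin identically, because each activity needs its own benchmark.

4. Divide mean speeds by the matching speed without test protein. Fit growth and shortening separately to r = 1 − A·c/(K + c), where c is concentration, since neither the maximal inhibition A nor the midpoint K need be shared.

5. Check that free barbed ends grow normally in another chamber, because monomer sequestration also slows elongation.

6. Log the growth K as an apparent dissociation constant and the shortening K as an IC50, since neither directly measures binding.

7. Never calculate one from the other. Support for the large gap is limited to one purified protein family, and your sample may be weak at both jobs.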